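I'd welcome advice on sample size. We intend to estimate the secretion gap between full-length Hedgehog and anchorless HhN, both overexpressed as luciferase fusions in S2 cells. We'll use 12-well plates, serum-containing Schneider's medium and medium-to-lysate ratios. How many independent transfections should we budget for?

Your effect size rests on a diet of untested adequacy. Any deficiency gets counted into the effect, however often you repeat it. Separated, early-weaned mouse pups show high stress hormone on recovery gel but little change on moistened chow, possibly because gel malnourishes them.

Your cells depend on dietary cholesterol, which Hedgehog needs to cleave itself. Precursor stranded in the lysate would widen the gap and resemble anchoring.

Serum may not provide enough: adding cholesterol lifts full-length processing and secretion, but not HhN secretion. So first run three pilot transfections, giving both constructs 1× water-dispersible cholesterol from five days before induction until harvest. Include 2× wells to confirm by blot that cleavage has plateaued, then calculate your sample size from the supplemented gap and its variation.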